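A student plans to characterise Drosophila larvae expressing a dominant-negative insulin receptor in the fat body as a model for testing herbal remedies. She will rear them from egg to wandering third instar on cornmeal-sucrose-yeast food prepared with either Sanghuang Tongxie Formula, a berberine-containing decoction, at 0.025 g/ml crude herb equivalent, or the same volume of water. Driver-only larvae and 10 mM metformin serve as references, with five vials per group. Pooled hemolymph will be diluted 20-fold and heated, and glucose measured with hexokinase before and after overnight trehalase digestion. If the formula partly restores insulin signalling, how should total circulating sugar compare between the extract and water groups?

Total circulating sugar should be lower in the extract group than in the water group. With a partial rescue, it should lie between the elevated level of the water-fed model larvae and the level of the driver-only larvae.

The dominant-negative receptor weakens insulin signalling through PI3K and Akt in the fat body, the tissue that stores nutrients and makes trehalose. Less sugar is directed into glycogen and fat, and more remains in the hemolymph. Restoring some signalling should shift that balance back towards storage and use. The water-fed model larvae should exceed the driver-only larvae, confirming that there is a defect to rescue, and metformin is expected to move sugar in the same direction as the formula.

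Most larval blood sugar is trehalose, so most of the difference should appear after trehalase digestion. The undigested reading gives free glucose, the digested reading gives total sugar in glucose equivalents, and half their difference gives the molar amount of trehalose. Free glucose is a small pool and may change little.

One might wonder about berberine, which absorbs near 340 nm, where the hexokinase assay is read. However, only what the larvae absorb into their hemolymph reaches the assay. Even at a generous rough estimate of 10 µM, it would be set against tens of millimolar glucose equivalents. Berberine absorbs about four times as strongly per mole as NADH, and dilution affects both equally, so it would contribute well under one percent of the total signal. That small contribution would also raise the reading, so it could not create an apparent fall.

Using each vial as one replicate, she should expect total sugar to be highest in water-fed model larvae, intermediate with the extract, and lowest in driver-only larvae.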